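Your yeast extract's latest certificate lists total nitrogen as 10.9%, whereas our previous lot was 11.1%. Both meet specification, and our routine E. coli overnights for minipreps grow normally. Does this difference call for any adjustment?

No adjustment is needed. Going from 11.1% to 10.9% is a relative difference of under 2%, which is ordinary lot variation for yeast extract, and overnights in LB run short of usable carbon well before nitrogen. With both lots in specification and your cultures growing normally, keep using the same amount.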